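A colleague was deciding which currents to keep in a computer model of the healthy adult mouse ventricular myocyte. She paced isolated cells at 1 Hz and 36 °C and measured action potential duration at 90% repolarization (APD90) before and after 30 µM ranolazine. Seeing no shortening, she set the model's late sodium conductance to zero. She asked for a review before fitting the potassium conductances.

Restore that conductance for now, or the potassium fits may absorb the error. In mouse myocytes, 30 µM ranolazine tends to prolong APD90 even while inhibiting late sodium current. Its familiar off-target, IKr, is negligible here, so other currents are presumably affected. Repeat the recordings with the more selective blocker eleclazine at 10 µM. Expect shortening even in healthy cells, which suggests that basal late current helps set APD90. The evidence for these responses is limited, so constrain the conductance with your own eleclazine recordings, checked against time-matched vehicle.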